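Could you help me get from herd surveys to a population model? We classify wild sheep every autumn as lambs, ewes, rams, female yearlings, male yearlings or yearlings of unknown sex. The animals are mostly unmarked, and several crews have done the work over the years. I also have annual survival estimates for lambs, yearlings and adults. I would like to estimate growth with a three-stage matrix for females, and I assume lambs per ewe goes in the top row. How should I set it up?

The most important choice is the denominator. Crews often record yearlings of both sexes as ewes, even when the form has yearling columns, and the share varies between surveys. Applying lambs per recorded ewe only to adults therefore loses lambs. Losing a fifth of them can lower annual growth by roughly three percentage points.

1. Examine the yearling counts. With comparable coverage, female yearlings should number about half of last year's lambs times their subsequent survival. Repeated zeros or shortfalls suggest misclassification. Balanced sexes prove little, since both get mistaken for ewes. Evidence for this error is mostly indirect, so its size in your herd is uncertain.

2. For each year, calculate R = lambs / (ewes + female yearlings + male yearlings + unsexed yearlings). Calling a yearling a ewe cannot change this total.

3. Rebuild that total in the model. Female lambs equal 0.5 × R × (A + 2Y), with A adult females and Y yearling females at the same census as the lambs. The 0.5 selects daughters, and the 2 supplies the yearling males your model omits.

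4. With lamb, yearling and adult survivals SL, SY and SA, write the top row as [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], using next autumn's R. The lamb column is doubled because those animals will be yearlings by then. This does not mean they breed.

5. Test an imaginary herd of 160 ewes, 20 yearlings of each sex and 70 lambs. R is 0.35, and your formula should return 35 female lambs. Using adults alone would give 28.

If independent data show that surveys encounter the yearling sexes unequally, replace 2 with one plus the number of yearling males per yearling female. None of this corrects for lambs the crews missed.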